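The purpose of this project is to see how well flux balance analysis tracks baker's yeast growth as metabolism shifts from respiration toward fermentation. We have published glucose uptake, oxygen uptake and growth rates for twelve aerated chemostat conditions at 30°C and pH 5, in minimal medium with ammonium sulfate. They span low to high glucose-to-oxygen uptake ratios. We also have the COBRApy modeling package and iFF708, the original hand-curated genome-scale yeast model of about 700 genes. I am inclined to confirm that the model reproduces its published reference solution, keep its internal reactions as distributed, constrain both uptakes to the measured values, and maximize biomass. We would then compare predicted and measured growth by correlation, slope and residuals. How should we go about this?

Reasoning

Fixing both uptakes suits your question, because the measured oxygen limits how much glucose the model can respire, and maximizing biomass sends the surplus toward fermentation. The model lacks glucose repression, so it would miss aerobic ethanol production if oxygen were unrestricted. Your constraint supplies that information, making this a test of growth given the observed uptakes.

Measurement error could matter if the calculation magnified it. Yeast gains roughly sixteen ATP per glucose respired and two per glucose fermented, so ATP supply is approximately a weighted sum of the two uptakes. A ten percent error in either therefore shifts supply by about ten percent or less. Subtracting maintenance enlarges the relative error at very slow growth, but the absolute error stays small. Oxygen is also needed for sterols and unsaturated fatty acids, which would make zero uptake a special case, but that demand is tiny and all your cultures are aerated.

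Biomass composition and energy costs are only approximately constant, since protein and RNA content change with growth rate. That could tilt the slope or bend the residuals, but such departures are part of the performance you want to measure. Correlation alone could flatter the model, because growth and glucose uptake tend to rise together, and your other two comparisons already cover that.

An older reconstruction may also have imperfect reactions or several equally good flux distributions. Alternative optima share the same growth rate, so they cannot affect your comparison. An import error in bounds or stoichiometry could, but reproducing the reference solution is a sensible test of that, and growth on glucose and ammonium relies on the best understood parts of the network.

I am fairly confident that none of these undermines the comparison, so go ahead as planned. Reproduce the reference solution, leave the internal reactions alone, constrain both uptakes for each of the twelve conditions, maximize biomass, and report correlation, slope and residuals.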